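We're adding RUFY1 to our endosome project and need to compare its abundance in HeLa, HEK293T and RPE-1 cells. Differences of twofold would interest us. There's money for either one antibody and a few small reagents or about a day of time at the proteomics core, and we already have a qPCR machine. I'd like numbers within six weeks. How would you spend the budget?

I'd buy the antibody and do quantitative westerns. Twofold differences are within reach, and you keep a reagent for the rest of the project.

1. In week one, order a RUFY1 antibody with knockout or knockdown validation for both isoforms (about 70 and 80 kDa), since their proportions differ between HeLa and HEK293T. Spend the remainder on siRNA targeting both and qPCR primers.
2. In weeks two and three, transfect each line with 10 to 20 nM RUFY1 or control siRNA and harvest at 72 hours, confirming knockdown by qPCR. Quantify only bands that fade, since nonspecific signal can mask differences. With Santa Cruz sc-398740, the 70 kDa band appears nonspecific in HeLa, so measure only the 80 kDa band and report it as long-isoform rather than total RUFY1. Run 5 to 40 µg of lysate to find the linear range.
3. Meanwhile, collect three or four independent passages of each line at 70 to 80% confluence, saving material for RNA. Match density carefully, because RPE-1 cells become quiescent when confluent.
4. In weeks four and five, blot the lines side by side and normalize to total protein staining, since housekeeping proteins differ between lines. That leaves a week for repeats.

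Count cells at harvest so you can also report abundance per cell. Treat qPCR as supporting evidence, since mRNA may not track protein.

Before ordering, check RUFY1 in public proteomics data such as ProteomicsDB. The core is the better choice if no convincingly validated antibody exists or you want many endosomal proteins compared. In that case, request label-free DIA on triplicates, after confirming turnaround and that they routinely detect several unique RUFY1 peptides.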